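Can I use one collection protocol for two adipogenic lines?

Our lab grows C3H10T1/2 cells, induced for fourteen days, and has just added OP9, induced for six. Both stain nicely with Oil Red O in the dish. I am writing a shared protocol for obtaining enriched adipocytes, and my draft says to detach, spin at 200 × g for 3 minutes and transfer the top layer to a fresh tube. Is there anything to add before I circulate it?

Yes, add "Discard nothing until you have examined both ends of the tube."

Your draft may suit C3H10T1/2, which can give floating adipocytes, as can human marrow stromal and mouse ear mesenchymal cultures. With six-day OP9, you could be transferring little but buffer. Expect those adipocytes at the bottom, in a mixture of all stages spanning about 7–40 µm, with plenty over 35 µm. The difference between cultures is unexplained.

For each line, have people save some mixed suspension before spinning. Afterwards, they should look for cells with both a nucleus and abundant lipid in the surface, liquid and pellet, and compare numbers and sizes with the saved sample, particularly beyond 30 µm. Complete recovery has not been established for either route, so even a clean top layer may leave adipocytes behind.

Then let the protocol branch. Where a layer floats, collect and wash it. Where adipocytes sink, or someone needs a particular size range, use gentle size separation, such as a micropillar array calibrated on that line. Lipid staining alone is a poor guide to maturity, since many small cells stain too.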